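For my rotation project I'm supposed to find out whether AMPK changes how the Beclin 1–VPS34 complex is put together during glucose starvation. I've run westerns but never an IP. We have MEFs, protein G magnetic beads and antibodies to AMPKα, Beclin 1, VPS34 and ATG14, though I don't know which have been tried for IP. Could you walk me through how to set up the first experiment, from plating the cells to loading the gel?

I'd pull down Beclin 1 and AMPKα separately from fed and starved cells. Beclin 1 samples the whole pool, which can hide a change confined to the few complexes bound to AMPK. First, test your AMPKα, Beclin 1 and ATG14 antibodies on fed lysate for target depletion and VPS34 recovery. ATG14 can replace Beclin 1 as bait, and isolates just the autophagy complex.

Plate two 10 cm dishes per IP to reach 80% confluence. Rinse twice, then give glucose-free or 25 mM glucose DMEM for 2 hours, both with 10% dialyzed serum.

Rinse with cold PBS and scrape each pair into 1 mL of 50 mM Tris pH 7.5, 150 mM NaCl, 1 mM EDTA and 0.5% NP-40 with protease and phosphatase inhibitors. Ice for 20 minutes, spin at 16,000 g for 10 minutes, equalize protein and save 5% as input.

Rotate 1 mg (AMPKα may need several, so plate extra) with 2 µg antibody overnight at 4°C, alongside species-matched IgG. Add 25 µL washed beads for an hour, wash four times in cold lysis buffer, and heat in 40 µL sample buffer at 95°C for 5 minutes.

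Load inputs, IgG and IPs, blot for all four proteins, and normalize VPS34 and ATG14 to recovered Beclin 1 in both pulldowns. Use a light-chain-specific secondary, since Beclin 1 runs near heavy chain. Check inputs for phospho-ACC to confirm AMPK activation.

AMPK may bind too briefly to recover the complex, so trust only bands clearly above IgG. Unchanged ratios are plausible, since AMPK can regulate these complexes by phosphorylation alone. If they shift, repeat the Beclin 1 IP with AMPKα1/α2 knockout or knockdown.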